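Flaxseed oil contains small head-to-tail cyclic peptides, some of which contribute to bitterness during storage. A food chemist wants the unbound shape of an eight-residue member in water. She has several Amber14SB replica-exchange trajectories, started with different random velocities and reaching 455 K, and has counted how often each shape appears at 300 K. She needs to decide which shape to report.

Consider how those counts arise. For two basins with forward and reverse rates a and b, occupancy relaxes as

p(t) = p_eq + [p(0) − p_eq] exp[−(a+b)t].

Ring closure can force neighboring ψ angles to move together, making both rates tiny. When (a+b)t is much less than one, p(t) stays near p(0). Runs that fall into the same basin therefore agree regardless of p_eq, so agreement cannot establish what the solvent model favors. Temperature swaps only redistribute shapes already reached.

Rates scale roughly as exp(−barrier/kT). She should therefore raise the ceiling until flips recur in both directions. This leaves the 300 K equilibrium unchanged, so a population drop there implicates trapping. Switching to simulated tempering tests the sampler, and separately substituting Amber96 ψ parameters probes the torsional barrier.

If traps depend on protocol, one unique to one of four equally weighted protocols fills at most a quarter of their pooled frames, while a recurring native basin accumulates. She should pool Amber96 and Amber14SB under both samplers and report the largest cluster's centroid. Evidence for flexible natural rings is limited, so she should check against NMR distances.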